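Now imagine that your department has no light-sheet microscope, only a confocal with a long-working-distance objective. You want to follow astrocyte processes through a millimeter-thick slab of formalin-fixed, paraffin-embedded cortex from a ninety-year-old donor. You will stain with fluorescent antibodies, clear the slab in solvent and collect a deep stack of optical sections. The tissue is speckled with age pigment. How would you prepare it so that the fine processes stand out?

Each voxel collects light from both antibody and pigment, and changing microscopes won't restore label lost at the bench. In thick archival human tissue for solvent clearing, copper sulfate after staining, the thin-section habit, suppresses specific signal. Beforehand, it preserves that signal and largely removes autofluorescence. So bleach, give three hours in 10 mM copper sulfate with 50 mM ammonium acetate at pH 5, wash thoroughly, then stain. Outcomes vary between labs, so image spare slabs treated before, after and never. Expect the clearest processes with copper first, and on seeing that, use it for your specimen.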